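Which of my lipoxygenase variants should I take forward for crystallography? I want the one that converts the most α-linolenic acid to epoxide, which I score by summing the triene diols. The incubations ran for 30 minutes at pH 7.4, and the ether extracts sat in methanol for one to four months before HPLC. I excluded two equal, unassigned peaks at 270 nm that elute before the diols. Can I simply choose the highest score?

Not yet, because your score assumes complete hydrolysis. Leukotriene A4 hydrolyzes within seconds, but some 15,16-epoxytriene apparently survives both incubation and extraction. Methanol storage alone slowly converts it to equal amounts of two 9-methoxy-16-hydroxy adducts, probably your excluded peaks.

Confirm them by GC/MS, then estimate epoxide formation as hydrolysis diols plus both adducts, in moles. Exclude any 9,16-diols arising from double dioxygenation. The methanolysis rate is unknown, so younger extracts may still hold uncounted epoxide. Recheck the leading variants with identically handled extracts before choosing.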